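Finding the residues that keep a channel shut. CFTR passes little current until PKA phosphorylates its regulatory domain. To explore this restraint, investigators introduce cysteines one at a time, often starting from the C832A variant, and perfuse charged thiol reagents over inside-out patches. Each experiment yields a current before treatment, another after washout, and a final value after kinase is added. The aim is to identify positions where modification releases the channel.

Persistence through washout suggests a covalent reaction but cannot reveal where it happened. C832A removes just one native cysteine, and the channel remains sensitive to both common reagents. MTSET multiplies its current by about two to three in either phosphorylation state. MTSES, at only 50 µM, produces strong, irreversible inhibition and should be avoided in this background. Because observations are not uniform across laboratories, establish both responses in your own preparation.

The proper reference is therefore the treated parent. Record it and each mutant for three minutes or longer in 1 mM ATP, apply MTSET from 50 µM until the response saturates, wash with ATP present, and finish with 75 nM PKA. After leak subtraction, divide the modified current by the initial current to obtain the fold increase. Divide it also by the final current to obtain the activated fraction, which does not depend on a tiny baseline.

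A site is responsive only when its fold increase significantly surpasses the parent's. Such sites may show ten- to twentyfold stimulation, whereas threefold stimulation requires no engineered cysteine at all.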